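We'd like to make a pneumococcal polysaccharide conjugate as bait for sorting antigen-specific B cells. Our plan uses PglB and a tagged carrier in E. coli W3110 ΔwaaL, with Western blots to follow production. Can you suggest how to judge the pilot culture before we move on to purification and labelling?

Judge it by the fraction glycosylated, since even poor conversion can give a visible ladder. Blot induced lysate for the tag, below saturation, beside a PglB-free control, and divide ladder signal by total carrier signal. If most is modified, keep your host.

If little is, confirm polysaccharide synthesis, then try deleting wbbH-wbbL. These leftover host genes strongly suppress PglL glycosylation with Klebsiella O2, although whether removing them helps your enzyme and glycan is an open question. Compare conversion and yield per litre beside the parent, and make your bait in the better producer.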